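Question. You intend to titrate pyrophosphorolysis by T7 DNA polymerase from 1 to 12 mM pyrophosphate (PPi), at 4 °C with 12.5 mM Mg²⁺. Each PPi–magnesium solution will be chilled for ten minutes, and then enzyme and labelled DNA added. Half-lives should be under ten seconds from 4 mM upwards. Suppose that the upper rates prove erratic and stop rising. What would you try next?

Model answer. Reagents that can precipitate together wait much longer than the assay lasts. Any temporary excess over solubility is therefore lost before measurement begins.

PPi above roughly 5 mM comes out with magnesium in about 30 seconds, so the upper tubes would contain less than their labels claim. Their plateau could be mistaken for saturation, and discarding them would sacrifice a measurable range.

I would chill the PPi with enzyme–DNA instead, without metal, and start with Mg²⁺ plus 20 µM of the matching unlabelled dNTP. I would time the turbidity in a blank and finish the high-PPi time courses within 20 seconds, about three to four half-lives. The traces should be single exponentials whose rates lie on one hyperbola up to 12 mM. I would leave those rates unscaled by metal occupancy, because nucleotide release probably limits them and conceals moderate slowing of the chemistry.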